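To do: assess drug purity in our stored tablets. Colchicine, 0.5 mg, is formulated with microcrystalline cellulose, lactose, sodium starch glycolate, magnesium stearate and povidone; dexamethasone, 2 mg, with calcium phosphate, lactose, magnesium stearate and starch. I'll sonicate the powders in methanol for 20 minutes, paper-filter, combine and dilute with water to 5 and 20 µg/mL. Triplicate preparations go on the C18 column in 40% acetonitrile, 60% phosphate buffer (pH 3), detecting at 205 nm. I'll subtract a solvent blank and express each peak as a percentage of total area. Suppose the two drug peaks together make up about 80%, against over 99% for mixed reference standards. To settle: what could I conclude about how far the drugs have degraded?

Area normalisation comes from testing pure drug substance, where everything that absorbs is either drug or a related impurity with a broadly similar response. Your reference standards meet that condition. Your tablets are mostly other material, so we need to ask what reaches the detector.

Cellulose, starch, starch glycolate and calcium phosphate largely stay on the filter. Some lactose and stearate will dissolve, but they absorb weakly. Povidone is different, because it dissolves readily in methanol, stays dissolved on adding water, and has amide groups that absorb strongly at 205 nm. At a typical few percent of tablet weight, there would be roughly 1–5 mg beside 0.5 mg of colchicine, giving about 10–50 µg/mL in your sample against 25 µg/mL of both drugs combined. To explain your result, it need only contribute a quarter of the drugs' combined area, which is quite plausible. It may appear near the solvent front or as a broad peak, and a solvent blank won't remove it. Paper extractables could add a little, but are probably secondary.

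The method also assumes that you can assign impurities to their parent drug and compare their areas fairly. Combining the extracts loses that assignment, and responses at 205 nm can differ considerably, so even real degradant area wouldn't translate directly into percentage loss.

You therefore couldn't conclude that the drugs are 20% degraded, or even that they have degraded at all. Excipient absorbance, chiefly povidone, is the likeliest source of much of the gap. Run each product separately beside a placebo mixture, or at least povidone, taken through the same extraction and filter. Then assay each drug against external standards, at about 240 nm for dexamethasone and 254 or 350 nm for colchicine, checking recovery by spiking. Compare content with the label and a fresh lot, and use stressed standards to locate true degradant peaks.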